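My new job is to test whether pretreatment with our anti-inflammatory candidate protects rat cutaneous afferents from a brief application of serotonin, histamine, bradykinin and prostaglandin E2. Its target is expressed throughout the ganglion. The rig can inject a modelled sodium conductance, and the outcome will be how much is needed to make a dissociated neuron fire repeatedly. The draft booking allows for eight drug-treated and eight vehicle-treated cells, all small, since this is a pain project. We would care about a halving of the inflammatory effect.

A quick run of that design could declare a working drug useless, because the vehicle cells would barely move. Small neurons begin close to repetitive spiking, and mediators bring small and large cells to much the same endpoint. I should expect the threshold to fall by roughly half to two-thirds in medium–large cells, with an absolute change about four times that in small ones. Cell selection is therefore my biggest decision.

1. I will take somata above 30 µm that spike transiently and can be converted by added conductance. I need spares, since some clamps will become unstable first. Any small cells get their own analysis.
2. I will fix the temperature and the NaV1.3-like kinetics, and return the membrane to −65 mV in every condition, because mediators depolarise it.
3. With two-second steps, I will locate rheobase within 50 pA. I will then increase conductance, finding rheobase afresh, until that stimulus gives more than three spikes. Dividing this conductance by capacitance gives g*.
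4. I will repeat the search in the same neuron during exposure. If it fires repetitively unaided, it stays in with g* = 0.
5. I will compare Δ = g*(before) − g*(during) between groups, with baseline as a covariate. A log ratio would fail for the cells that reach zero.

For 80% power at the 5% level, each group needs about 16 × (SD/(fΔ))² cells, where f is the fraction blocked. Assuming Δ = 0.16 nS/pF, SD = 0.09 and f = 0.5, I need about 21, so the booking must grow.

Those planning values rest on thin evidence. I will first check the shift and its spread with vehicle, and measure drift without mediators. Unchanged rheobase or input resistance will not count as failure to respond, since g* can fall regardless. My conclusion will cover acute effects in larger afferents, without implying that small ones are unaffected.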